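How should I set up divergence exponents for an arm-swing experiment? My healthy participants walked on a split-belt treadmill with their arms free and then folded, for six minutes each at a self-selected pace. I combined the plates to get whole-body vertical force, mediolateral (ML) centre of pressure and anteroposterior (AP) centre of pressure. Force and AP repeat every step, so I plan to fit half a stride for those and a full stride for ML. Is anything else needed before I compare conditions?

What stands out is that you have given AP the same window as force because they share a period. Their divergence curves actually sit at opposite extremes. Force stops rising steeply at about 0.5–0.75 stride, ML at about 1.5–2 strides, and AP later than either, with no precise figure established. Your AP window could be too short by a factor of four or more, and your ML window by about two. Slow wandering along the belt might explain AP's behaviour, though that is untested.

A single longer window would just pull plateau into the force slope. A practical alternative is to fit the middle 80% of each curve's height.

To build the curves, use an equal stride count throughout, say 150, without filtering, and spline-interpolate to 200 points a stride. Find the first mutual information minimum separately for each signal and embed with that lag. Five dimensions usually suffice, but confirm this by false nearest neighbours. Track each point alongside its nearest neighbour from some other cycle. Averaging ln(distance) over pairs after t strides gives y(t). Continue until you can see it level off, which will take longest for AP.

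Now define the height as R = max(y) − y(0). Start the linear fit when y first passes y(0) + 0.1R and stop when it first passes y(0) + 0.9R. Measuring from y(0) matters because changing units shifts the logarithms. The gradient is the exponent per stride.

Superimpose the lines to verify that they follow the steep section, and avoid the rule if prolonged creep accounts for most of R. These curves wobble, so rerun your comparison with slightly altered limits and tracking times. Try speed as a covariate as well, since it can conceal an arm effect.

The bend times were judged by eye on thin evidence, so trust your own plots first. Nothing yet establishes that this fit is more reliable, and you will still need step or stride slopes when citing published values.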